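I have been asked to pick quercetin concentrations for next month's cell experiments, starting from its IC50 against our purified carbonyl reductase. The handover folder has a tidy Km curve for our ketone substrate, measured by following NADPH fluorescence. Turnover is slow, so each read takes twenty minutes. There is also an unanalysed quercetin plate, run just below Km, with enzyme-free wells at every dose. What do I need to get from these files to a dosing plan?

First I need trustworthy inhibited rates, which that Km does not guarantee. Quercetin dims NADPH fluorescence, and inhibition shrinks an already shallow slope. My blanks could fall faster than my reactions, leaving negative rates. Recalibrating NADPH at each dose would only rescale those negatives.

I will inspect the raw slopes. Unless they clearly exceed their blanks, I will repeat the incubations, stop them with cold acetonitrile while still linear, and quantify the alcohol product by chromatography and mass spectrometry. The doses must wait for an IC50 fitted to v = [product]/time.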